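Calcineurin inhibitors are meant to reveal how much a fungus needs that enzyme. In a tolerant strain, two such drugs can both slow growth only modestly although deleting the gene hurts far more, possibly because neither achieves full inhibition inside the cell.

DNA repair stains can mislead in pairs too. Spots of 53BP1 and γH2AX may clear from cells whose chromosomes remain broken, perhaps because the signalling behind both is impaired. A second test offers little protection when it can fail just as the first does.

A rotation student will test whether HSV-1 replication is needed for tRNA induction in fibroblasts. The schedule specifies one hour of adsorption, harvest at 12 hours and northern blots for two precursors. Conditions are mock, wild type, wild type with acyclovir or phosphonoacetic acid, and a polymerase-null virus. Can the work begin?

These blocks, like the paired drugs and stains, have one liability between them: each stops the polymerase and so also depresses total viral RNA. All will suppress induction, suggesting a requirement that does not exist. Deletion exposes the fungal error, but cannot help here, because it reduces templates just as the drugs do.

Polymerase blocks can erase a replication-independent response, possibly through that loss of RNA. Amend the plan first:

1. Include ICP4-deficient HSV-1, which cannot replicate yet makes abundant immediate-early transcripts.
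2. Measure genome amplification and precursor tRNA in all conditions.
3. Spike equal amounts of total RNA before ribosomal depletion, check that rRNA is steady, and compare viral reads per million spike-in reads.
4. If the mutant induces tRNA without amplifying its genome, confirm with a second assay and report replication as not strictly required.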